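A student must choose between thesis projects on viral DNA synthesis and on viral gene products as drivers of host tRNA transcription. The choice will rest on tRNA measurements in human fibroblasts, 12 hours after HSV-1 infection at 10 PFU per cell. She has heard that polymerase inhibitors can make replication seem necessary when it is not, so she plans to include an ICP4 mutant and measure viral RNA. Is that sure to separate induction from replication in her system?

Yes. With these cells, this dose and this time, an ICP4 mutant induces tRNA about as strongly as wild type without replicating, while acyclovir, phosphonoacetic acid and polymerase deletion all abolish induction. The design follows from how the samples acquire their RNA.

Let G stand for genome amplification and V for total viral RNA. V depends on the number of templates and the activity of their promoters. Replication adds templates and activates late promoters, so wild type has both G and high V.

Blocking the polymerase removes G and also lowers V, by around twentyfold for a null virus. With two quantities changed, a lost response cannot be assigned to either.

We therefore need to remove G in another way. Deleting the regulator ICP4 does so while leaving V a few times higher than in the polymerase-null. One infection that induces without G is enough to disprove a strict requirement. The reverse inference fails, because this mutant is deficient in early and late proteins and its V is severalfold below normal.

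The steps follow directly. She should run mock, wild-type, polymerase-blocked and ICP4-mutant infections together, and determine G by qPCR in each. She should score precursor tRNAs apart from mature ones, which rise much less. For every condition, she should add ERCC spike-ins to 500 ng of total RNA before ribosomal depletion and sequencing, giving:

V = (viral mapped reads / spike-in reads) × 1,000,000.

Low V is the favoured explanation for the failure under polymerase blocks, though particular viral products acting redundantly could also account for it. Varying the dose to match the V of an inducing infection might restore the response, and a later harvest would check for delay.

Once qPCR verifies that her inducing mutant has not replicated, she should choose the project on viral gene products and treat replication as at most a contributor.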